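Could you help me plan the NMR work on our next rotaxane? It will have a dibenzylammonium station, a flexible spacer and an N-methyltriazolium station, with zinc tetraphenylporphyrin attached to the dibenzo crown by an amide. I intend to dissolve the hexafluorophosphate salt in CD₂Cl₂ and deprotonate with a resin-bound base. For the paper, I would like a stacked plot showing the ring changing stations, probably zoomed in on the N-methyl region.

Widen that plot, because the methyl alone will mislead your readers. They will expect it to travel upfield when the ring arrives. With your porphyrin crown it travels downfield, and the change can be about 0.6 ppm.

Start by assigning the salt's triazolium C–H, the CH₂ beside the triazolium and the benzylic CH₂ groups at the ammonium. Deprotonate, remove the resin and record again. The first two should move downfield by approximately 1.5 and 0.7 ppm, and the benzylic signals upfield by approximately 1.2 ppm. Then reprotonate for a third trace.

These resonances mostly report charge and hydrogen bonds to the crown, and they respond just as in conventional shuttles. Describe the ring's location as assigned from shifts, since no independent method has been used to test that assignment. Avoid presenting the methyl as proof that the porphyrin folds onto the triazolium.

Should the three disagree or fail to recover, hold off on claiming reversible motion. Otherwise, highlight them across all three traces, and state in the caption that a downfield methyl is normal for this crown.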